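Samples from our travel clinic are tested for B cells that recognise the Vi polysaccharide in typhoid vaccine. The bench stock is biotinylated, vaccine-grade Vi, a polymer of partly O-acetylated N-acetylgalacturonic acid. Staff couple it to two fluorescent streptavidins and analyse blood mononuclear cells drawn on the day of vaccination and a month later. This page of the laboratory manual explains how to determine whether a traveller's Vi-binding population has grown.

A polysaccharide probe marks any cell with a receptor for its sugars, so its composition decides which controls are needed. Sialylated capsules, including those of group B Streptococcus, can label unrelated B cells through Siglecs and warrant anti-Siglec-9 beforehand. Vi is acidic but contains no sialic acid, so follow the routine procedure without that antibody.

1. Process both of a traveller's samples in one session, so that staining conditions match.
2. Centrifuge the separately assembled, biotin-quenched probes for five minutes at 2,500 × g, because aggregates produce spurious bright events.
3. Label cells for viability and lineage, including Fc block, so that live B cells can be identified cleanly.
4. Add both Vi probes at their titrated concentration, with a differently coloured empty streptavidin, and wash after half an hour on ice. Keep a probe-free tube to help place gates.
5. Select B cells carrying both Vi colours but no empty streptavidin, which removes those recognising the detection reagents.
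6. Compare their share of B cells between dates, recording event counts too, because a handful of events gives an imprecise estimate.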